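Why would an RNA-folding model see too many base pairs in two identical sequences? It was trained on diverged relatives, and probably learned that conserved positions tend to pair. Give it identical inputs and everything is conserved, including the loops.

And why would one bacterial gene insert look duplicated? Partly copied chromosomes carry extra DNA near the replication origin. Copying speeds borrowed from other species predict little excess in a slow grower, but its replication is probably slow too. Both expectations treat one group's habits as universal.

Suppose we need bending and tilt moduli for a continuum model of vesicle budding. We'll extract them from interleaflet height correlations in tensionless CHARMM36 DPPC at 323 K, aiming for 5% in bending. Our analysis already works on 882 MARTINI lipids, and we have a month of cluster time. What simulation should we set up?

MARTINI is our training set, and our borrowed rate is really a wavevector, qd, above which the leaflets decouple. Keeping 882 lipids assumes about 1.1 nm⁻¹. The CHARMM36 value, which no analogy could give you, is 0.82. Below the fitting limit of 0.9qd, our four distinct wavevector magnitudes become two, and the budding model inherits constants that the data never determined.

A box adequate in MARTINI is therefore too small here. Build about 1,800 lipids, 24 nm on a side. Let qd vary along with both moduli, and confirm that more than three magnitudes survive. Expect around 7% uncertainty after two-thirds of a microsecond, so schedule longer.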